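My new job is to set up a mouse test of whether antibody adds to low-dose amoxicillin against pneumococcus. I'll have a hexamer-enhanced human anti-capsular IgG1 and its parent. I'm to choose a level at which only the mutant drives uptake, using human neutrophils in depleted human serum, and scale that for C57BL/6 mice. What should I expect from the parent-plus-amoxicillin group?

I'd be setting a threshold with one host's complement and relying on it in another. Activity that needs a partner can start at a different concentration once the partner is swapped.

So that group may well beat amoxicillin alone. Wild-type IgG1 that scarcely registers in human serum can protect mice, perhaps because it uses mouse complement better. The evidence is thin, but if I treated that arm as baseline, I'd understate what antibody adds.

Human serum alone may make the mutant-only window look too wide. I'll titrate both antibodies from 8 µg/mL in 2.5% C57BL/6 serum as well, a level that suffices for human neutrophils with serum from other mouse strains, with duplicates in the same serum heated for 30 minutes at 56°C. If the parent shows heat-sensitive uptake, I'll plan for a smaller gap. Either way, my baseline will be amoxicillin plus an irrelevant IgG1.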